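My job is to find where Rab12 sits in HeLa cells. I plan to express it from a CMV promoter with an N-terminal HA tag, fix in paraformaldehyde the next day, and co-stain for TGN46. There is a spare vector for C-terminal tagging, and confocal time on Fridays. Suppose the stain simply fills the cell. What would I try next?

This protein lives in two states, attached and free, and I'd be making a lot of it and then immobilising both. A label can't tell them apart. Wherever free copies are plentiful, their glow can swallow the outline of whatever the others are attached to.

Here the fixative would crosslink cytosolic Rab12 all around the Golgi, and permeabilising afterwards wouldn't release it. I'd underestimate membrane binding, and probably blame the construct. But the haze can cover the Golgi with HA at either end, and the C-terminus is where Rabs are prenylated, so the spare vector can stay in the freezer.

Better to let the cytosol out before fixing. I'll wash live cells twice in cold acetate buffer, then give them 40 µg/mL digitonin for 5 minutes on ice, which opens the plasma membrane and largely spares the inner ones. Then come a rinse, 5 minutes in fivefold buffer, another rinse, and the fixative. Labs have had mixed results, so I'll check against an unextracted coverslip, looking for the haze to clear while TGN46 keeps its shape.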